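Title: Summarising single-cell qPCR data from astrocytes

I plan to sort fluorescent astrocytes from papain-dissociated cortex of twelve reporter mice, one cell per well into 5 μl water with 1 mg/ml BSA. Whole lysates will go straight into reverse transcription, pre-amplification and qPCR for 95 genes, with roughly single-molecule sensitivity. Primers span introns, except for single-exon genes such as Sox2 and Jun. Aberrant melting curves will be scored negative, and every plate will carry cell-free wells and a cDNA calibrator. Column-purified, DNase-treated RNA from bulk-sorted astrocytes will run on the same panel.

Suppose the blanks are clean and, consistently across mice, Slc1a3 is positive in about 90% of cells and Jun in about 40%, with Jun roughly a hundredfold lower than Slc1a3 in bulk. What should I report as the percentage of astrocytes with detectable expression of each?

I'll follow what enters each well. BSA and sheath fluid could introduce nucleic acids, but clean blanks argue against that. Water bursts the cell but leaves its nucleus in the well, and heating during pre-amplification exposes the DNA. Intron-spanning primers protect Slc1a3, but Jun's two genomic copies give the same product and melting curve as its cDNA. Neither blanks nor DNase-treated bulk RNA would reveal this.

Could two copies matter? If Slc1a3 averages roughly a few hundred transcripts per cell, Jun averages a few, and fewer after reverse transcription, so the genome is a comparable template. Fully accessible DNA would make nearly every cell positive, but chromatin in a water lysate may amplify inefficiently. Detecting each allele just 23% of the time would give 40% positives without any RNA.

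Warm papain digestion also induces immediate-early genes, including Jun, so even real transcripts may overstate expression in the intact cortex.

I would report Slc1a3 as detected in about 90% of sorted astrocytes and Jun expression as undetermined, with 40% being an upper bound that probably includes substantial genomic signal. I would run single cells without reverse transcriptase through the same pre-amplification, then repeat the measurement with a heat-labile, double-strand-specific DNase, confirming that those controls become negative. Sox2 needs the same treatment.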